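Potassium iodide is applied to flower buds to learn what petals do without hydrogen peroxide. Repeated treatment also increases their superoxide signal, by an unknown route, so a change in cell shape cannot be pinned on peroxide alone.

Channel blockers are applied to dendrites to apportion calcium entry. Some also lower the voltage spike that opens other channels, which probably inflates their target's share. Both experiments move two variables while naming only one.

**Exercise**

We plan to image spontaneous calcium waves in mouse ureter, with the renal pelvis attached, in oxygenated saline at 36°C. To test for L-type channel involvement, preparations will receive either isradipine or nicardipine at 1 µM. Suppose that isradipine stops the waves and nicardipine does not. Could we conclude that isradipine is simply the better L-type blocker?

**Solution**

That reading assumes that a bigger drug effect means more of the intended action. It could equally mean an added action on something else that supports the response. Here the extra variable is T-type current, which isradipine also inhibits, so we might credit L-type channels with its work.

The conclusion is therefore unsupported. The same split occurs in mouse pelvis itself, where nicardipine resistance may reflect the L-type subtype Cav1.3, and abolition by isradipine may involve T-type block. Report "isradipine-sensitive waves", with either or both as candidates. Then titrate both dihydropyridines and the selective T-type blocker TTA-A2 from 1 nM to 10 µM against vehicle. Suppression by TTA-A2 would implicate T-type channels, but assigning a subtype requires cell-specific deletion or drug-insensitive channel mutants.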